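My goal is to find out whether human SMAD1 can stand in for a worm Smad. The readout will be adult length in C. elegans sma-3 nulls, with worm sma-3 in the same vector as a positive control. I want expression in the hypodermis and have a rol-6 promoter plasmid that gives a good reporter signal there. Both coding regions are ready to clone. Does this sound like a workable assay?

I would use elt-3 instead. Even worm SMA-3 can fail to lengthen animals from rol-6 or dpy-7, however convincing the reporter, so a negative would say little about the human protein. Validate elt-3 with worm sma-3 first, comparing carriers with their array-free siblings, because success with these promoters varies by lab. Anticipate incomplete recovery. Should either hypodermal construct do nothing, compare pharyngeal worm sma-3 with and without it before giving up on that tissue or protein. Added growth can reveal activity that is invisible when the construct is tested singly.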